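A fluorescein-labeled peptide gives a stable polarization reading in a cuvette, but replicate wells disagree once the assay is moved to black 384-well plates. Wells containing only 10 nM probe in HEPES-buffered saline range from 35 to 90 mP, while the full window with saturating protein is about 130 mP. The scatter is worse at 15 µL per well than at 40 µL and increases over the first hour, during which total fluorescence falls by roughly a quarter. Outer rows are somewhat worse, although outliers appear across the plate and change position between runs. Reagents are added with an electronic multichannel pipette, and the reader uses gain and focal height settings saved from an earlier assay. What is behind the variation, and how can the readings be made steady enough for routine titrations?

The likeliest cause is probe sticking to the plastic. Adsorbed peptide tumbles slowly and raises polarization, which fits the fading signal and the greater scatter at low volume. Add 0.01% Tween-20 to all buffers, including probe dilutions, and use black nonbinding-surface plates. If sticking persists, try 0.1 mg/mL bovine gamma globulin, since BSA can bind fluorescein probes.

Three other things may contribute:

- Bubbles and uneven menisci cause wandering outliers. Dispense slowly without blowout, then spin for a minute at 1,000 × g.
- Inherited reader settings can add noise. Reset focal height at your working volume, set gain on the brightest wells without saturating, and calibrate 1 nM fluorescein to about 27 mP.
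- Evaporation probably explains the outer rows. Use 30 to 40 µL, seal during incubation, and fill the perimeter with buffer.

To check, run 16 probe-only wells with and without Tween in each plate type, plus buffer blanks, and read at 0, 30 and 60 minutes. If detergent or the coating steadies both intensity and polarization, adsorption is confirmed. Outliers that vanish after spinning were bubbles.

Aim for a standard deviation below 5 mP, and repeat one protein titration to confirm that detergent leaves the Kd unchanged. If scatter remains, try 0.05% Tween or 20 nM probe, provided that stays below the Kd.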